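An immunologist would naturally assume that ice is a harmless place to let an antibody bind. But an antibody that blocks the human cell-death protein BAK after such treatment can appear inactive against mouse BAK. Binding there is slower, and warming beforehand reveals the inhibition.

A breeder might similarly trust the traditional temperature for testing maize against fungal contamination. Raise it a few degrees, though, and a resistant line can look like a susceptible one, probably because heat undermines its defences. Both have mistaken performance at one setting for a fixed property.

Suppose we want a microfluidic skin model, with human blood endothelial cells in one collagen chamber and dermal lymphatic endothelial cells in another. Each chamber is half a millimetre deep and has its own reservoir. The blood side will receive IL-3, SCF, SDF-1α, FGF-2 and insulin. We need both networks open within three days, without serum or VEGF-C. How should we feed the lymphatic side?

We have two unlike occupants and one ready-made protocol. Extend it to both, and whichever it suits less will look deficient. The blood medium would be our ice bucket or screening temperature. In ordinary gels it leaves these lymphatic cells largely as cords that appear to disassemble. I'd suspect the same on a chip, where we might blame the chamber and redesign it for nothing.

The answer in gels comes from pharmacology, where our other cases needed only a thermostat. Four drugs produce branched networks with lumens in 48–72 hours, possibly by restraining contraction and regression. So fill the lymphatic reservoir with the five factors plus 100 µM IBMX and 10 µM apiece of forskolin, SB239063 and tubacin, as soon as the collagen polymerizes. Renew it all at 48 hours. Because delivery on a chip may differ, run a factors-only chamber and a drug-treated ordinary gel too, and examine all three for lumens in CD31-stained confocal sections at 72 hours.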